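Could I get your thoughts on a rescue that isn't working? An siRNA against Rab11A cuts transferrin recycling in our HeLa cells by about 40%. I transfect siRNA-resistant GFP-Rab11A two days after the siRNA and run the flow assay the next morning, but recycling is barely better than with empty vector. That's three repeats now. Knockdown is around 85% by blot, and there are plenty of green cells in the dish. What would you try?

My first bet is that the rescue is hidden in a mixed population. Untransfected cells stay defective, while excess Rab11A can itself disturb recycling. Reanalyze your existing files in GFP-negative, low, medium and high bins, normalizing retained transferrin to each bin's starting uptake.

1. If only the low or medium cells recover, expression level is the problem. Fix that gate for future repeats, apply it to a GFP-only control, and try a quarter as much plasmid.

2. If no bin recovers, overnight rescue may be too short after two days of depletion. Introduce the plasmid 24 hours after the siRNA and assay at 72 hours.

3. If that fails, check the construct. A Rab11 blot should show a roughly 50 kDa fusion that survives the siRNA, and dim cells should show perinuclear vesicles. GFP must be N-terminal, because the C terminus needs prenylation.

4. If the construct checks out, suspect an off-target effect and test two independent siRNAs. Similar knockdown without the defect would point strongly that way.

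Include control siRNA plus GFP-Rab11A in the next run, since it shows directly whether overexpression inhibits recycling. If transient expression remains messy, make a lentiviral pool, sort for near-endogenous levels, and do the knockdown in that.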